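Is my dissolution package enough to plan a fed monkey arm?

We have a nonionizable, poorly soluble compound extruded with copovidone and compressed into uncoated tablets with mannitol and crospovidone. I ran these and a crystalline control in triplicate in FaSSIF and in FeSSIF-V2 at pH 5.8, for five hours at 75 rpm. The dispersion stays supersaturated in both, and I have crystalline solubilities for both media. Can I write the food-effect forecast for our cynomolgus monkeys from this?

Yes, you can go ahead with what you have.

A single fed medium becomes misleading when release depends on an enteric carrier, particularly HPMCAS-HF. That polymer can release drug at pH 5.8 yet hardly dissolve at 5.0–5.5, which a fed monkey's intestine may reach. The drug can then crystallize before it escapes, and exposure may be lower and far later. Those tablets need testing across pH 5–6.

Your carrier is copovidone, a neutral polymer that dissolves throughout that interval. Your compound does not ionize either. There is no pH threshold for the tablet to fall below, so the standard medium is a reasonable stand-in and extra pH levels are unlikely to change your decision.

Here is how I would finish the job.

1. Divide each dissolved concentration by the crystalline solubility measured in the same medium. This separates true supersaturation from the extra solubilization that bile salts and lipids provide.
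2. Compare how quickly the fasted and fed curves rise and how long they stay up. Look at absolute concentrations as well, since the denominators differ.
3. Compare the dispersion with the crystalline control in each medium, using the area under the dissolution curve and the spread among replicates.
4. Write a qualitative forecast. Yours can say that the dispersion keeps its advantage under fed conditions and that dissolution gives no sign of a loss of release with food.
5. Run the planned fed/fasted crossover with the control included, sampling long enough to define both the peak and the elimination phase.

A meal can still postpone the peak by slowing gastric emptying, and the control will help you recognize that ordinary delay. Avoid promising a particular fed-to-fasted AUC ratio, because a dissolution vessel leaves out permeability and metabolism. The crossover will give you that number.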